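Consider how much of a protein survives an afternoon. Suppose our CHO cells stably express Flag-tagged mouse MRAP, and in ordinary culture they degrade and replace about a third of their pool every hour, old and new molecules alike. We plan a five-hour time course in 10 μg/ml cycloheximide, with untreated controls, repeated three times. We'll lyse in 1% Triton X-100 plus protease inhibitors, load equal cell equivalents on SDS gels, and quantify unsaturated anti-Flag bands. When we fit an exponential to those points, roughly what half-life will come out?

Cycloheximide stops translation within minutes, so our bands follow the loss of existing MRAP. Because old and new molecules are equally vulnerable, that loss is exponential. Might we also run out of something needed to degrade it? Such a factor would have to be both short-lived and limiting, whereas proteasomes and lysosomal enzymes far outlast five hours, and most of our decay happens in the first three. We can therefore use the ordinary turnover rate. A rate constant of about 0.33 per hour gives a half-life of 0.69/0.33, or **roughly two hours**. We should see about a fifth of the starting signal at five hours, while the untreated controls stay level.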